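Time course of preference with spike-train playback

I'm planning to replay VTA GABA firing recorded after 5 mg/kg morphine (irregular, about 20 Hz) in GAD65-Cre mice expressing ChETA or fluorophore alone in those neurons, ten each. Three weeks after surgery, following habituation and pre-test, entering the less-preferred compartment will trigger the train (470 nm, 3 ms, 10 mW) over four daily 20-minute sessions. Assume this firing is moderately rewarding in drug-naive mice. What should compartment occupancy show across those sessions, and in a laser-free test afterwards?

Because entry triggers the train, each visit pairs the compartment with its effects. A moderate reward should encourage returning and staying, and repeated sessions should attach that value to the compartment's cues.

One concern is that any irregular stimulation of these neurons might be rewarding. The fluorophore group controls for light, heat and tethering, but not for spike pattern. However, driving VTA GABA neurons generally inhibits dopamine neurons and tends to be aversive, so reward from arbitrary trains is not the default expectation. Even if another train worked, it would not change the predicted occupancy for this one, which is assumed to be rewarding. A pre-morphine or shuffled train would be needed only to claim pattern specificity.

Pairing with the less-preferred side also invites some drift towards equal occupancy through habituation and regression to the mean. With a mild initial bias, this should amount to roughly a few percentage points and affect both groups, so the comparison with controls accounts for it.

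ChETA mice should therefore spend progressively more time in the paired compartment, with a small or inconsistent difference in session one and clearer separation by sessions three and four. As a rough illustration, occupancy might rise from 40–45% to 60–65%, while controls remain near baseline or drift towards 50%. In a laser-free test soon afterwards, ChETA mice should still exceed both their pre-test occupancy and the controls, indicating a learned association. That preference will probably be somewhat weaker than during stimulation and fade with repeated unreinforced testing.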